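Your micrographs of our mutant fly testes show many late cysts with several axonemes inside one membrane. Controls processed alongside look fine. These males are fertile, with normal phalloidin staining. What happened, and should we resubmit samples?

Most likely your mutant has a real, partial individualization defect, and I wouldn't resubmit yet. Fly spermatids elongate in a shared cytoplasm and only get their own membranes as the actin cones travel from heads to tails. Cones can travel normally without enclosing them, and the cysts that succeed supply sperm, so even substantial failure fits with fertility and normal phalloidin.

The main alternative is staging. A section through a younger cyst, or ahead of the cones, normally shows several axonemes within one membrane, and the controls may have been cut at a different level.

The quickest check uses the existing grids. Pick mature cysts by their central position and dense major mitochondrial derivative, since selecting for tight packing or little cytoplasm would exclude the failures. Darkening starts before individualization, so use the controls to see how often unfinished cysts slip in. Ask us to compare cysts at matching stages, scored blind, ideally from three males per genotype. Score enclosure and cytoplasm removal separately, since enclosed spermatids can retain cytoplasm, and report the fraction of defective cysts per male. We can cut further sections from the same blocks, nearer the base of the testis, if needed.

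If mature mutant cysts still show more shared membranes, the defect is real, though it may be secondary if earlier stages look abnormal. Progeny counts from 15 to 20 single males would show whether it reduces fertility. Fixation damage is less likely given the good controls, and would usually come with broken membranes and swollen mitochondria.

Send new samples only if that damage is present or the blocks contain too few mature cysts. In that case, dissect age-matched males straight into fresh fixative.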